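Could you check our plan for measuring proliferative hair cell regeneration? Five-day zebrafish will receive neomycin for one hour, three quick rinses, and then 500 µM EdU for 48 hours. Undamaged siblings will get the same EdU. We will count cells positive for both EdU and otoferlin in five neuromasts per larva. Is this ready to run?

Normal growth also produces labelled hair cells, but your siblings account for that. The other thing I checked is that recording begins after injury, since a quick response can end before it is sought. In vaccinated monkeys, for instance, late PCR can overstate protection, probably because an infection has already been suppressed.

For that to matter, the delay must be long enough to contain the response. With 24 hours of gentamicin, EdU begun at washout can miss the increase, probably because precursors have already replicated, so there one labels during exposure and chases in plain medium. Your exposure lasts an hour, and the proliferative peak, roughly 12 to 21 hours after injury, lies comfortably within your pulse. Rinse, add EdU and run it as written.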